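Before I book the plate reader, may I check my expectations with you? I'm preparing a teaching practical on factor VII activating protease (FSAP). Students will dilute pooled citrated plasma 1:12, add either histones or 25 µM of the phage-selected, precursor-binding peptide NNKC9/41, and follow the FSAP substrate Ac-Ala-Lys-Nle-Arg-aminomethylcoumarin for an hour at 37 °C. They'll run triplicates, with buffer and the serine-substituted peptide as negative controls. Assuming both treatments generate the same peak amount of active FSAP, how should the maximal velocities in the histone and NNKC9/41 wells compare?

I start from the fact that the steepest slope of the fluorescence curve reports the peak concentration of active enzyme, provided that the substrate isn't depleted and each FSAP molecule works equally well in both wells.

Could another plasma protease be contributing? It would have to be activated by one treatment and cleave a sizeable share of the substrate. That seems unlikely to me, because the substrate favours FSAP, citrate suppresses the calcium-dependent coagulation steps, and a peptide selected to bind the FSAP precursor has no obvious route to activating other zymogens. The buffer and serine-substituted controls will show the background.

I also wonder whether the activators alter catalysis. FSAP cleaves histones, so they could compete with the substrate, but I'd expect a modest effect at usual activating doses, with plasma proteins also binding them. The peptide promotes autoactivation of the precursor, and I see no reason for it to block the resulting active site.

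So I expect approximately equal maximal velocities, both well above the negative controls. The lag times may differ, and plasma inhibitors will eventually flatten the curves, so I'd have students compare each well's steepest background-corrected slope rather than its one-hour endpoint. I'd go ahead and book the reader.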